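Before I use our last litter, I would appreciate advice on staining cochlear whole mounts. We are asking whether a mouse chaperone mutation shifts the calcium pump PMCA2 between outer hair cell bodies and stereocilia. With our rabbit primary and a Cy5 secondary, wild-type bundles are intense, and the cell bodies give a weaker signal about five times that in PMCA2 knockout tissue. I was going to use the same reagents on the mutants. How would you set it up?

Your reagents are suitable. I would switch to peroxidase and tyramide amplification if wild-type cell bodies were indistinguishable from background, because a loss there would be invisible while the bundles still stained. Yours sit well above the knockout, leaving room to measure a fall or a rise with the roughly linear Cy5 signal.

1. Fix and dissect mutant and wild-type littermates identically, taking the same cochlear turn.
2. Stain them together with your existing antibody dilutions and washes. Include knockout tissue and a piece without primary.
3. Mount in antifade and acquire confocal stacks from the bundle tips to the cell bases.
4. Use one unsaturated setting for bundles and, if needed, a more sensitive one for cell bodies. Hold both constant across animals.
5. Subtract knockout background and measure each compartment separately on coded images.
6. Average the cells within each mouse before comparing genotypes.

Similar values would be a meaningful result here, although one litter may be too few animals to exclude a small shift.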